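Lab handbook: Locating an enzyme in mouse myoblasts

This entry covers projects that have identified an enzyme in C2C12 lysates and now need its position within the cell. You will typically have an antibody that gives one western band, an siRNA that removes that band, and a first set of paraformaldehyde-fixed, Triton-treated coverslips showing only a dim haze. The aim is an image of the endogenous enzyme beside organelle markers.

An antibody that blots well may be unable to reach its epitope in fixed cells, which milder detergent is unlikely to remedy. Denaturing retrieval can reveal otherwise invisible mitochondrial APT1 in human cells. Results vary between laboratories, so test it for your enzyme.

1. Prepare control and siRNA coverslips for both retrieval and Triton, because brightness alone proves nothing.
2. Fix in 3% paraformaldehyde for 20 minutes at 37°C. Wash, quench leftover aldehyde with 50 mM ammonium chloride for 10 minutes, and wash again.
3. In place of Triton, apply 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes. Then heat at 95°C for 5 minutes, keeping coverslips submerged. This is the step intended to expose the epitope.
4. Cool and wash at least three times in PBS, because SDS damages antibodies.
5. Block overnight in 0.5% BSA to limit background, then stain.
6. Inspect cell retention and organelle markers, because the treatment is harsh and may also extract soluble enzyme.
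7. Adopt whichever treatment gives staining that disappears with siRNA.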